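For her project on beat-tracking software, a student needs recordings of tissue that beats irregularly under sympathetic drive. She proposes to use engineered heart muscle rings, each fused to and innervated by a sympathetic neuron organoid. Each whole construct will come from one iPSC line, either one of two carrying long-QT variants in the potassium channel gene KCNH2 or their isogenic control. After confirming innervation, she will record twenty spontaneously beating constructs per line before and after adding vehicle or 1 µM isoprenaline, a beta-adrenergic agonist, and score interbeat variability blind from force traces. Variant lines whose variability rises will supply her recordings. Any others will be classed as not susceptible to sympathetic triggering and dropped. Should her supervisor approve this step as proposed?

She only needs irregular recordings, so I should not demand a full disease study. Could handling or drift produce false irregularity? The vehicle and baseline recordings cover that, and blind scoring and the isogenic control deal with bias and genetic background. A faster rate can itself change interbeat variability, but she will have the traces and can see whether the beats are really irregular. Too little agonist is unlikely, since 1 µM isoprenaline is a strong stimulus.

What would a negative result mean, though? Isoprenaline acts directly on the muscle's beta receptors and largely bypasses the neurons. She confirms innervation and then never deliberately drives it. That would matter less if the neurons were identical across lines, but each whole construct comes from one line, so the variant muscle has variant nerves.

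I know that KCNH2 channels are also expressed in neurons, where they can restrain firing. A variant could therefore make the organoid fire excessively and release more noradrenaline. Nerves also deliver transmitter locally and unevenly, which can disturb rhythm more than uniform exposure does. A near-saturating bath dose could erase that difference by driving every ring equally, and might even make the beating more regular.

I cannot say that either line behaves this way. Isoprenaline may well provoke both through their muscle defect, and those recordings would be usable. But I am confident that failure to respond would not establish resistance to sympathetic triggering, and with only two variant lines she risks discarding her best source.

The repair is small. Nicotine activates sympathetic neurons through their nicotinic receptors, so she can add a nicotine challenge to the same recording setup, before isoprenaline and with washout between them. A few rings without organoids should receive it too, to check that any effect requires the neurons.

I would have the supervisor withhold approval of the dropping rule and approve the amended step. A line stays if either challenge makes it beat irregularly.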